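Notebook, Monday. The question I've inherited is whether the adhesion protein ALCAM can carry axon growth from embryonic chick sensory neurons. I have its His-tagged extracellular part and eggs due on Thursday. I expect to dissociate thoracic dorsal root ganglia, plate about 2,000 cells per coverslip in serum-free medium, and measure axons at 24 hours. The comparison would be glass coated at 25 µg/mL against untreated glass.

A tie would tell me little. In cultures like these, bare glass gives axons as long as ALCAM coating does, yet ALCAM tethered on a nonstick background supports growth.

Not every lab sees this, so I'll check bare glass, laminin, and ALCAM doses down to well under 1 µg/mL. If bare glass keeps up and dose hardly matters, I'll confirm binding, then tether ALCAM to nickel-loaded linkers on gold nanodots surrounded by nonstick polyethylene glycol. I'll call it active if axons grow there while protein-free controls stay empty, even without outgrowing those on glass.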